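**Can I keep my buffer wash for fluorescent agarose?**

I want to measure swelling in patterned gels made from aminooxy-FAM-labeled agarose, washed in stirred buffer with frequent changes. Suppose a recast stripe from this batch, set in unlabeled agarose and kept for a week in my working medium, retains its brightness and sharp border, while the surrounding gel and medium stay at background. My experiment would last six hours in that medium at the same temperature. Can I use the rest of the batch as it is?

A stripe keeps its brightness and border when its fluorescent molecules stay where they were cast. Mobile dye would spread into the neighboring agarose, soften the border and escape into the medium. Over a week, a small diffusing molecule has ample time to do all three.

The time to worry is when the only evidence is a long soak or a pale wash. FAM-labeled agarose can still contain unbound dye after weeks in occasionally changed plain water. In that situation, you would bleach spots in the recast gel and look for returning fluorescence. A failing, non-crosslinked batch would call for dissolution in DMSO, precipitation with acetone and an overnight acetone soak.

Your stripe, however, examines the finished gel itself, in the right medium and for much longer than the experiment. A preparation that already shows no movement or leaching there needs nothing beyond its aqueous wash. Solvent cleanup would cost about three days without addressing any problem you have. Keep your buffer wash and use the batch.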